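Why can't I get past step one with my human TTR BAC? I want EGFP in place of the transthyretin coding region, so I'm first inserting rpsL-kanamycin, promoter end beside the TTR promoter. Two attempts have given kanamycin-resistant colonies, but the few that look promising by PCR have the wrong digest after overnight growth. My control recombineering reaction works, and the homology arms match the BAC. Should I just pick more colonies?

Flip the cassette before picking more. Yours runs with TTR, and at this locus stable intermediates come from the opposite orientation. Having its own promoter and being removed later doesn't make its direction harmless, because bacteria must still propagate it. The mechanism is unknown, and other loci may differ.

Keep each primer's homology arm, but swap their 24-base cassette-binding ends. Re-pair your screening primers for the flipped junctions, and confirm the digest and streptomycin sensitivity after retransformation and regrowth. EGFP still goes in facing the same way as TTR.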